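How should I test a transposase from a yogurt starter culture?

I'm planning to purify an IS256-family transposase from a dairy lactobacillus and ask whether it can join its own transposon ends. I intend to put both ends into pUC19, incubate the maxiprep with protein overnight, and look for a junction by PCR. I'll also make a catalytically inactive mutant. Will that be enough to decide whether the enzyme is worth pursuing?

Best answer: A blank lane from that design could make you abandon a working enzyme. Your maxiprep will be mostly supercoiled. In vitro, ISCth4 transposase, from the same family, detectably joins ends on linear donor but not on the same plasmid supercoiled. That is known for one enzyme, donor and cut site, so check for it in yours.

1. Prepare linear donor by cutting once, away from both ends, their flanks and the region you'll amplify. ScaI will do if it has one such site. Also prepare supercoiled and topoisomerase-relaxed donor. Purify all three alike and check them on a gel.
2. React equal amounts. Borrow the ISCth4 conditions as a starting point: 500 ng DNA and 500 nM enzyme in 100 μl with 5 mM magnesium acetate, for 18 hours at 37°C.
3. Run your inactive mutant with each form. Separately, run active enzyme with linear donor carrying only one end.
4. Stop the reactions and linearize the circular samples so that the PCR templates are comparable.
5. Amplify 5 μl for 35 cycles using primers facing outward through the ends. Look for a product as long as both primer-to-end distances plus a short spacer. Other bands can appear without joining.
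6. Clone that band, sequence about two dozen colonies, and match spacers to your flanks. Most clones may not be junctions.
7. Compare verified junctions by quantitative PCR against the mutant controls.

If supercoiled donor gives enough, keep it. If only relaxed and linear work, use either. That implicates supercoiling, although it doesn't prove the idea that supercoils hinder DNA bending. If only linear works, opening the circle is the likelier benefit, and you should cut routinely. If nothing works, use synthetic junctions to test both your PCR and the enzyme's integration activity before giving up on the protein.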